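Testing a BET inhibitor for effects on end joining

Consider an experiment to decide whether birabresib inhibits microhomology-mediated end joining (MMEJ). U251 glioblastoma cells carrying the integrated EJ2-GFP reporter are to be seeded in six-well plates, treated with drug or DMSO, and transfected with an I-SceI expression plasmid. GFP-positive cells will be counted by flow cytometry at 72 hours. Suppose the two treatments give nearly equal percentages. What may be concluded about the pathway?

A quick verdict that MMEJ is spared would wrongly credit all the green cells to repair of I-SceI breaks. In this line, birabresib produces robust GFP fluorescence at 72 hours without any I-SceI. Added background can offset a real loss of repair, so equal percentages cannot show whether the pathway is inhibited. Replication and transfection normalization leave that background in place. A DMSO-only background well or a known inhibitor will not expose it, since neither contains birabresib.

For every drug and reporter line, proceed as follows.

1. Prepare four conditions side by side: vehicle with nuclease, drug with nuclease, vehicle without nuclease, and drug without nuclease.
2. Use the assay's dose and duration throughout, and record the percentage of GFP-positive cells.
3. Examine the two conditions without nuclease first, and note how far the drug raises the percentage above vehicle.
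4. Compare that rise with the usual nuclease-induced signal. If background is unchanged, interpret the ordinary comparison. If the rise is sizable, as expected here, treat the readout as confounded.

Pre-cut, non-replicating reporter plasmids then offer a workable alternative.

5. Pretreat U251 cells with drug or vehicle for 2 hours, and transfect the pre-cut MMEJ reporter with a transfection marker.
6. In parallel, under each treatment, transfect plasmids encoding the wild-type fluorescent proteins.
7. Read by flow cytometry 24 hours later. Normalize to both the marker and the wild-type signals to account for drug effects on transfection and expression, and then compare drug with vehicle.

Birabresib strongly lowers the MMEJ signal from such plasmids. They lack native chromosomal context, however, and whether the drug inhibits chromosomal MMEJ remains unresolved. Set the flat EJ2-GFP comparison aside, run the plasmid assay, and report its outcome as a measurement of plasmid repair.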